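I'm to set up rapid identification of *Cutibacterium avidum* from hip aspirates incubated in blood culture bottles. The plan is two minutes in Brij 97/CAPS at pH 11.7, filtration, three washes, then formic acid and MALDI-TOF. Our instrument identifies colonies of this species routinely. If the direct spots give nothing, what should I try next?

Most people would suspect the database, but it recognises our colonies.

What bothers me is relying on a destructive reagent to know where to stop. Loosely secured components tend to go along with the intended target. When magnesium is withdrawn to split ribosomes, some proteins come off as well, and seem never to have been bound.

My buffer is meant for human cells. If it breaks the bacteria too, I'd miss real infections, and harsher extraction of the spot would be wasted effort.

In blood cultures, this preparation can prevent identification of the related *C. acnes*, despite its thick wall, and often of *Neisseria meningitidis*, reportedly through lysis and loss on filtering. Labs don't all agree, and for *C. avidum* it's only a suspicion, since tolerance must be established species by species. I'll divide a blood-free suspension equally between buffer and saline, filter both, and compare spectra and microscopic counts. Failure with buffer alone would send me to validate milder lysis. Meanwhile I'll identify colonies from anaerobic subculture of untreated broth.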